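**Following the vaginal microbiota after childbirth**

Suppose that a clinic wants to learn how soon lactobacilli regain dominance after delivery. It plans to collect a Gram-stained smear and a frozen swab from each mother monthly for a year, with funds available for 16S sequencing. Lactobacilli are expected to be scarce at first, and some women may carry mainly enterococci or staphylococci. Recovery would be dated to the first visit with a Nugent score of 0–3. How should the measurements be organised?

A low score alone cannot date the return of Lactobacillus dominance. In nonpregnant US women of reproductive age, communities dominated by Enterococcus or Staphylococcus on sequencing often score 0–3, although a slide without lactobacilli should earn four points. A small share of lactobacilli might supply enough visible cells to lower the score. If postpartum samples behave similarly, the proposed endpoint will declare some women recovered too early. The clinic should therefore proceed as follows.

1. Sequence swabs from across the follow-up period, including each woman's first low-scoring visit, since that visit would determine her recovery date.

2. Flag profiles with little Lactobacillus, Gardnerella or BVAB1. These form community state type IV-C, whose scores are mixed.

3. Divide that group into subtypes, for example with the VALENCIA classifier. C0 lacks a dominant taxon, while Streptococcus dominates C1, Enterococcus C2, Bifidobacterium C3 and Staphylococcus C4. Pooling would conceal differences between them.

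4. Have slides scored by readers who cannot see the profiles. Choose one visit per woman without regard to score, sequence it, and count scores of 0–3, 4–6 and 7–10 separately for C2 and C4. Tabulate the other communities too, as the customary interpretation also needs checking after childbirth.

5. Where a score is missing, avoid entering an automatic four. Try the subtype's local frequencies, calculated as the number in each category divided by the number of paired samples, and rely on them only if fresh, blindly read slides agree. With few pairs, read the smear or leave the entry blank.

6. Record time to a low score and time to Lactobacillus dominance as separate outcomes.

A mother whose third-month smear scores 2 but whose profile is mostly Enterococcus has reached only the first outcome. Keep her score of 2, and continue sequencing her later swabs to date the second.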